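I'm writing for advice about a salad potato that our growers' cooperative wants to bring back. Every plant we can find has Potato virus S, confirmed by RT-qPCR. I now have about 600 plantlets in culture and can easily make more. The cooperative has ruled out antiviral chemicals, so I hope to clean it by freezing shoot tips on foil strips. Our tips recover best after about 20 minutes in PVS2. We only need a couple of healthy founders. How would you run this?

I would give up nearly all of that recovery. Leave the tips in PVS2 so long that only about 3–5% regrow after freezing. Your 20-minute treatment probably carries infected cells safely through the nitrogen together with the meristem.

It is tempting to underprotect the tips so that ice kills those cells, but expect that to give fewer shoots that are still infected. Even an overexposure that leaves about half regrowing is unlikely to be enough. The long treatment also needs the freeze, perhaps because the stresses act together, though nobody has established why.

First, run a pilot. Cut apical tips 1 mm long and preculture them in sucrose, at 0.3 M for 24 hours and then 0.7 M for 16 hours. Treat groups with PVS2 at 22°C for 120, 135 or 150 minutes. Time them carefully, since a quarter of an hour can separate fair regrowth from almost none.

Put the foils into liquid nitrogen for an hour. Transfer them to 1.2 M sucrose warmed beforehand to 40°C, and let them stand at room temperature for 20 minutes. Rest the tips overnight on 0.6 M sucrose before plating on recovery medium, with the first week in darkness.

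Pick the exposure by counting organized shoots. Living tips can outnumber those that regrow roughly tenfold, so survival will mislead you.

For the main run, calculate y as the fraction regrowing times the fraction clean. A 95% chance of at least one founder takes ln(0.05)/ln(1−y) tips, or about 200 if you assume y is 0.015. Since you want two and the yield is uncertain, I would freeze 400 or more.

Finally, assay every recovered plant by RT-qPCR at three months, then repeat on the negatives after three months of greenhouse growth. Support for these settings is sparse, so rely on your pilot and those assays to show whether they suit your cultivar.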